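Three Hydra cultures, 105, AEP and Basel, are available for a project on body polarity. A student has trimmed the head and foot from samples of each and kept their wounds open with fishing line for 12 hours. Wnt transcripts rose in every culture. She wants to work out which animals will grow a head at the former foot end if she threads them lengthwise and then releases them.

Predicting heads in all three would confuse wound signaling with head formation. Injury raises Wnt expression whether or not heads follow, so transcripts cannot identify responders.

A head additionally requires a responsive background, which Basel and 105 provide and AEP apparently lacks. It also requires relief from inhibition, which the regenerating oral end probably restores first. Release alone should therefore yield few or none.

It follows that she should thread Basel or 105 for 12 hours, amputate the oral half, and count ectopic tentacles on day four. Running AEP alongside checks an expectation drawn only from transverse wounds.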